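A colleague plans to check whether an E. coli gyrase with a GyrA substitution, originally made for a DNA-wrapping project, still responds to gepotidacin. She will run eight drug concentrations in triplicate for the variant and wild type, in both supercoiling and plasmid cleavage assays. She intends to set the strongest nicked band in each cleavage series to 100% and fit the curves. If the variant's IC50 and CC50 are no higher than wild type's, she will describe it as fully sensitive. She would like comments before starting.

The assays are suitable, but the scaling and the decision rule need changing. Setting each series' strongest band to 100% forces a faint response and a strong one to the same height. This matters for E. coli gyrase with gepotidacin, where a resistant variant keeps unraised midpoints while its maximal cleavage falls severalfold. Agreement from the IC50 would be false comfort, as that assay measures catalytic inhibition.

She should use equal enzyme concentrations, include drug-free lanes, and make sure the upper doses saturate. Nicked plasmid is the right band, but its denominator should be input DNA. For each enzyme she should then report:

Net plateau = percentage nicked at saturation − percentage nicked without drug.

Should the variant's curve barely rise, its CC50 will be poorly constrained, and a low estimate must not be presented as extra sensitivity.

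I recommend going ahead with a revised rule. A collapsed net plateau is evidence for resistance, and she should write "sensitive" only when it and the potency both remain near wild type.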